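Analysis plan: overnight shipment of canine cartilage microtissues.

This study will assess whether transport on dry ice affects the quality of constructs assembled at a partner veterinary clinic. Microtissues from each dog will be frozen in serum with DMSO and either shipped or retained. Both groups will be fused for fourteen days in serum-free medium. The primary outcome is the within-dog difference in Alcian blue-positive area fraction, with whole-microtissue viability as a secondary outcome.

Only samples recovered as follows will enter the primary analysis. Each 1 mL vial, thawed at 37 °C, will pass through warm solutions: 10 mL of DMSO-free 90% serum, 50% and 10% serum for five minutes each, then serum-free washing and resuspension. Withdrawing protein abruptly may kill surface cells and leave enduring pale seams in both groups, obscuring any shipping effect while viability still looks acceptable. Since the evidence is sparse and the oncotic explanation unproven, a canine pilot will compare surface death and seams with directly diluted and never-frozen controls.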